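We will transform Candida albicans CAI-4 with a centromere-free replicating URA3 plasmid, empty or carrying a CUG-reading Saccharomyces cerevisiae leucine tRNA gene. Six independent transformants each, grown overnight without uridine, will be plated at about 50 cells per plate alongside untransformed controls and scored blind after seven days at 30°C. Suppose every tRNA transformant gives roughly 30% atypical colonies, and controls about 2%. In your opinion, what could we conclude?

If this result proved misleading, where would the fault lie? One candidate is plasmid integration damaging a morphology gene, which colony scoring cannot reveal. These plasmids can integrate, but six independent transformants would each need a similarly disruptive event, while all six empty-vector transformants escaped. That is very unlikely.

A subtler candidate is URA3 dosage, since centromere-free plasmids are readily lost and uridine limitation affects Candida morphology. The empty vector shares that instability, so it is your key comparison. The tRNA could favour cells with fewer copies, but this would have to generate a fifteenfold difference in every line. I think that is much less likely than an effect of recoding the many CUG codons normally read as serine. Using the same uridine-supplemented scoring plates throughout, which untransformed CAI-4 needs anyway, reduces the concern further.

You could conclude that introducing the leucine tRNA gene reproducibly increases atypical colony formation, from about 2% to 30%, most plausibly through increased leucine insertion at CUG. The experiment would not itself measure that mistranslation, identify the proteins responsible or show that the forms are heritable, which would require replating.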